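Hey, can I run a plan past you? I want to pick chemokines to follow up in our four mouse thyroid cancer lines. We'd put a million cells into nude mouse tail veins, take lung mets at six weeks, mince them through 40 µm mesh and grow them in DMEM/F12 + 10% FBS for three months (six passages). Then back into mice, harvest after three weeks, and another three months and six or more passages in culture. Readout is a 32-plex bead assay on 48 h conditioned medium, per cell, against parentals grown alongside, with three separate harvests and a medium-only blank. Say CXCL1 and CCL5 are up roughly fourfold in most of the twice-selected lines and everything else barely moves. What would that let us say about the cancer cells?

Let's begin with what the beads see, which is mouse chemokine in the medium, whoever made it. The blank covers the serum, but tumour and host are both mouse. If the cancer cells hadn't changed at all, could something else give us this pattern?

Lung macrophages are the obvious candidate, since they pass through the mesh, stick to plastic and can make both chemokines. But they divide poorly without growth factor support, and many stay behind at trypsinisation. Six splits at roughly 1:5 to 1:10 dilute non-dividing cells ten-thousandfold or more. Tumour-derived CSF-1 could sustain some, but enough activated macrophages to supply three quarters of our signal should also raise CCL3, CCL4, CXCL2 or TNF. With the rest of the panel flat, they are an unlikely source.

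Lung fibroblasts can divide and occasionally immortalise, so dilution is less decisive for them. Still, they would have to keep pace with established cancer cells for three months in most of our lines, and we'd expect CCL2 or IL-6 to move too. Checking morphology and the tumour's engineered alleles would cheaply confirm purity.

Mycoplasma picked up during all that handling could also make the cancer cells secrete more chemokine. Again, we'd usually expect a broader inflammatory response, and a routine PCR settles it.

So we could reasonably say that most of the twice-selected lines stably secrete about four times more CXCL1 and CCL5 per cell than their parentals, most likely from the cancer cells themselves. Both are sensible choices for follow-up. We couldn't yet say that they drive lung colonisation, or that the change is specific to selection in the lung, since these cells also went through recovery and prolonged culture. Knocking each out in a selected line and measuring lung burden after tail vein injection would be our next step.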